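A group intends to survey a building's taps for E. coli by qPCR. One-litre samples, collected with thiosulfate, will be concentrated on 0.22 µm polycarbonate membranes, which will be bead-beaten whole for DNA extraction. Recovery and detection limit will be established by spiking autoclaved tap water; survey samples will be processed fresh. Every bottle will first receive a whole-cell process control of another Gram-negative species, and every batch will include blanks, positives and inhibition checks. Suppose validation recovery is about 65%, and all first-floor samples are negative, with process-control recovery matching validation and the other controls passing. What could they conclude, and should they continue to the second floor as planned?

A litre is ten times the usual volume for a drinking water culture test, but only part of the extract reaches the PCR. Suppose, for illustration, that 5 µL of a 100 µL eluate is tested. At 65% recovery, each reaction receives about 3% of the original targets, so reliable detection at three copies needs roughly a hundred copies per litre. The measured limit will replace that estimate, and it sets the meaning of a negative. Losing a third of the material shifts it only about one and a half fold.

Could autoclaved water have flattered the validation? Heating removes chlorine and can change dissolved minerals and particles, so fresh water might behave differently. But thiosulfate neutralises the residual disinfectant at collection, and the process control goes into every real bottle. Its recovery matches validation, which argues directly against a large additional loss in fresh water. The passing inhibition checks also weigh against metals or organic matter suppressing amplification.

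Is another species an adequate stand-in? Both are Gram-negative cells that a 0.22 µm membrane should retain, and bead-beating the whole membrane avoids depending on how readily either washes off. Small differences in lysis are possible, but the E. coli spike has already tested recovery of the target itself, and the batch positives show that its assay works.

Detection of dead cells and contamination from reagents would both produce unwanted positives, so neither explains these negatives. Nor is a whole floor of negatives surprising, since E. coli should normally be absent from treated water.

They can conclude that E. coli DNA was not detected, at the validated limit, in those first-floor samples at the time of collection. That does not establish absence of lower or intermittent contamination, or compliance with a culture standard of none in 100 mL. It also says little about taps on other branches of the plumbing, which is the reason to sample them. Nothing here points to a failing method, and they should continue to the second floor as planned.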